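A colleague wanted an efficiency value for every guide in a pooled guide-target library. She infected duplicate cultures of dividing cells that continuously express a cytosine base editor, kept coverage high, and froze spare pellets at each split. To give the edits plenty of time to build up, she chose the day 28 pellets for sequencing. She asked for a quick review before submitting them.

Day 28 alone is a risky choice. From around three weeks, measured editing can drop and duplicates can disagree despite high coverage, possibly because cells with weak editor activity outgrow the edited ones. She should sequence the spare pellets too and plot editing against time. Days 10–17 are the likely stable period, though that comes from one cell line. She should keep consecutive harvests with near-peak editing and good agreement between days and duplicates. Then, for each guide and position within each culture, she should divide their summed edited reads by their summed total reads.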